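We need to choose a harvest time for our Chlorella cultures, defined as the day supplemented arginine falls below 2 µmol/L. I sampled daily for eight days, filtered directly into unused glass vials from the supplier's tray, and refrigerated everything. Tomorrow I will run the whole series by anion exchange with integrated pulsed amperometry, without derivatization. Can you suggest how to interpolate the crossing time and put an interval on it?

First establish how much of the signal comes from the vials. Unwashed glass adds a peak under arginine that can grow to roughly your threshold within a refrigerated week. Older samples gain most, so the curve is distorted and the crossing may appear late. Tomorrow's standards cannot cancel this.

Inject pure water stored in identical vials for zero to eight days, and express each peak as arginine, b. If b exceeds 0.1 µmol/L, which is 5% of your threshold, repeat the sampling in polypropylene. Interpolate only then, taking the interval from replicate cultures.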